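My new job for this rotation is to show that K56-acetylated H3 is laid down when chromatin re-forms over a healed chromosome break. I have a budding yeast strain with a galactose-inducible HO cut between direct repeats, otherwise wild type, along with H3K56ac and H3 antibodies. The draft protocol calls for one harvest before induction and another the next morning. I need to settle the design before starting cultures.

A ChIP signal comes from whatever marks are still on the chromatin when I add formaldehyde. New H3 brings K56ac in, and deacetylases take it away. At a repaired break, sirtuins apparently keep pace with delivery, so I could have plenty of deposition and see no change per H3. I might hope that the checkpoint would lower Hst3 enough to help, but I cannot rely on that with one repairable cut.

Above all, then, I need to block removal. I will divide the culture and put 25 mM nicotinamide into one half along with the galactose, so that sirtuins are inhibited before reassembly, and leave it in throughout.

The overnight endpoint has to go too. The mark fades even with inhibitor, perhaps through histone exchange. I will measure cutting and repair in each half and pack my harvests around the time the product shows up. I will also blot for Rad53 phosphorylation in case the drug changes the checkpoint.

For every harvest, I will pull down H3K56ac and H3 from one lysate, then run qPCR roughly 0.6 kb from the cut and at an uncut locus. My readout is (H3K56ac IP/input)/(H3 IP/input), compared with time zero. Each locus gets its own plot so that I can spot a genome-wide increase.

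I am looking for a temporary bump at the break in treated cells, with nothing similar at the control or in untreated cells. Whether nucleosomes returned is a separate question, which the fall and rebound of H3 will answer.

If there is no bump, I will blot bulk H3K56ac to see whether the drug worked, try the antibody on an rtt109 deletion, and ask whether transcription gives my site a high baseline. The basis for all this is slim, so I must find the timing myself. Even success would not tell me which sirtuin acts or how fast.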